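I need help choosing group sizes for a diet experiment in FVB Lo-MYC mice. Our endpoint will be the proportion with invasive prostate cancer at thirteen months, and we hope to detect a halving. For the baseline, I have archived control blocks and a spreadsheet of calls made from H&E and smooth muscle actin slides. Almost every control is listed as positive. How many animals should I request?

A calculation from that spreadsheet could leave you badly underpowered. Noninvasive cribriform glands often lack actin yet retain basal cells, so your baseline may be inflated.

First, stain adjacent archived sections for p63 or keratin 5, checking that benign glands label. Count a mouse as definitely positive only if infiltrating glands have no basal cells at two levels. List apparent microinvasion separately, looking for buds leaving cribriform glands, whose nuclei are blander than in the earliest precursor lesions. Then calculate group sizes from the corrected proportion versus half that proportion. Expect to need more mice.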